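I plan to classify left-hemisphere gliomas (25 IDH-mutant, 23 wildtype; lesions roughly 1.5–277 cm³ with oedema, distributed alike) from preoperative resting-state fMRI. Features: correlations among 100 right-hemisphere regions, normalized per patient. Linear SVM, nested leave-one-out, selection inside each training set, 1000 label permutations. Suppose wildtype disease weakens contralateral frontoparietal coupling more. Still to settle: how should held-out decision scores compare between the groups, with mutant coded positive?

Held-out scores should be higher on average in IDH-mutant patients, tending positive, and lower in wildtype patients, tending negative. Expect the distributions to overlap, by an amount that depends on how large the coupling difference is relative to variation between patients.

If wildtype disease weakens right frontoparietal coupling more, those connections will be relatively stronger in mutants. Training should tend to select them and give them positive net weight, so a new patient with preserved coupling lands toward the mutant side. Normalizing within each patient removes overall offset and scale, but retains a difference concentrated in one network.

The very wide range of lesion sizes deserves a thought, since large tumours can shift the midline and disturb contralateral signals. To create or reverse a group difference, though, that disturbance would need to fall mainly on one group. Here the sizes are distributed alike and the features come from the opposite hemisphere, so size should mostly add scatter within each group.

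Selection and tuning stay inside the training sets, so the held-out patient cannot inflate the separation. Leaving one out slightly underrepresents that patient's class, which tends to shrink the separation a little. With 48 patients, the accuracy or area under the curve will be imprecise, and the 1000 permutations, each repeating the whole pipeline, will show whether it exceeds chance. The expected ordering remains mutant above wildtype.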